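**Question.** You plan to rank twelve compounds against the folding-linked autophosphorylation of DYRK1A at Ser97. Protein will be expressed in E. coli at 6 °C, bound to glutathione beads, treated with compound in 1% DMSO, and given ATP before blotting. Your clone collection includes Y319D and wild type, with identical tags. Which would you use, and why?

**Model answer.** The design delays a reaction by slowing everything in the cell. Such an unselective brake may also block a preparatory step, leaving the reaction unable to proceed on release.

Here the preparatory step is probably activation-loop tyrosine phosphorylation. Wild type made in the cold has an attractively low baseline, but gains no p-Ser97 with ATP. Although it seems the more faithful choice, it offers no signal to inhibit, and all twelve curves would be uninterpretable.

I would use Y319D, whose negative charge is meant to substitute for the missing phosphate. Y319E also responds, whereas the equivalent Tyr321 mutants aggregate. I would induce for 24 hours at 6 °C, purify cold, preincubate with compound, and add 100 µM ATP for two hours at 37 °C. Each signal would be divided by the vehicle signal, after subtracting the no-ATP value from both.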